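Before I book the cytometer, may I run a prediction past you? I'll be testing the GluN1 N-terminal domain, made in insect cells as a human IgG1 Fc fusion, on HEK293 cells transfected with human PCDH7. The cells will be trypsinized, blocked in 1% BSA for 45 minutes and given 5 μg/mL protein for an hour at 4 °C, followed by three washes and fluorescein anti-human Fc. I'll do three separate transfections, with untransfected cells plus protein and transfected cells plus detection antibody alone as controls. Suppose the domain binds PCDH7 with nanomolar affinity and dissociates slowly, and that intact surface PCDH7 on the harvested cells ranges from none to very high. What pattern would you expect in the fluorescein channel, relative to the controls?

Let's start with occupancy. The Fc fusion should be a dimer of roughly 140 kDa, so 5 μg/mL is about 35 nM. With nanomolar affinity, we should occupy a substantial fraction of the sites within an hour. Slow dissociation, helped by two binding domains per molecule, should carry that through the washes, and the cold limits internalization. Fluorescence should therefore rise with each cell's surface PCDH7.

We might worry about trypsin, because it can cleave cadherin-family ectodomains. To erase the signal, it would have to strip nearly all of them. Your supposition is that intact PCDH7 reaches very high levels on the harvested cells, so that loss is already accounted for.

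Could transfected cells instead capture the Fc tag, or simply be sticky? HEK293 cells lack the conventional Fcγ receptors, PCDH7 is not a known Fc binder, and we have blocked with BSA. Untransfected cells plus protein will show general sticking, while antibody alone will show detection background. A false signal would need strong, wash-resistant capture that appears only after transfection, which is unlikely among live single cells. We should gate out dead cells, and an unrelated Fc fusion would be a useful later confirmation of specificity, but neither changes the prediction.

We should see both controls as low, fairly narrow peaks near autofluorescence, with the untransfected cells plus protein perhaps slightly higher. Transfected cells given protein should retain a population overlapping those controls, representing cells with little or no PCDH7, plus a broad shoulder or tail extending to much brighter fluorescence, perhaps one to two decades as a rough estimate. We should expect a continuum, without necessarily getting a separate second peak. The percentage above the control gate and the brightness of those cells will capture it better than the overall median, which may barely move if most cells are negative.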